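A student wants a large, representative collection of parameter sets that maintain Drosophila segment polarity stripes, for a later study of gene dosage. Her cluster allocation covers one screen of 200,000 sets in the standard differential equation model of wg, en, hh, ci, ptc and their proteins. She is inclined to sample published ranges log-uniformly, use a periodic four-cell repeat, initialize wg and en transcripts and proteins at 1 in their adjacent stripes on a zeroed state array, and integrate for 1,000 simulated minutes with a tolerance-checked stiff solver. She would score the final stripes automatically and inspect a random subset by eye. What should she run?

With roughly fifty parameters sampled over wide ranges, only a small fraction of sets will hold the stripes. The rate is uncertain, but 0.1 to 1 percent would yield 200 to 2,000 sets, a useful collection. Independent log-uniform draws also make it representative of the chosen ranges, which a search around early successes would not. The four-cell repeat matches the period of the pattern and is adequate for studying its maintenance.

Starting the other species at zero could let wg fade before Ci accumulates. It also leaves no Ci repressor to stop Wingless from switching on en on the wrong side. Would a failure in those first minutes say anything about maintaining stripes? An established segment already contains Ci and Patched, so the zeros impose a race that it never has to run. In a network with several stable states, losing that race can be permanent, however long she integrates. She risks discarding many capable sets and favouring those with convenient start-up kinetics, which could bias the dosage study.

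The appropriate background depends on the parameters, so she should calculate it for each set. With En and Hedgehog held at zero, a root finder can cheaply give the single-cell steady state of ci, ptc and their proteins, including the repressor. She should assign those levels to every cell outside the en stripe, seed wg and en as intended, and run the screen from there. The size of the bias is unknown, so a few thousand of the same sets should also be run from zeros.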